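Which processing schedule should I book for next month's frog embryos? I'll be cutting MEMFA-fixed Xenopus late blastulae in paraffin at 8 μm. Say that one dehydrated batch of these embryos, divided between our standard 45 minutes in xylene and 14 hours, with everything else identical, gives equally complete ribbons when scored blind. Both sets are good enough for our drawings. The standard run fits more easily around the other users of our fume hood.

Book the standard run. Overnight xylene is worth adopting when short clearing is holding back the quality of sections from yolk-rich early Xenopus embryos, and bench experience suggests that it often deserves a try despite worries about brittleness. In your case, though, the two times have been set side by side on the same material, and both give what you need. That answers the question for your embryos and your processing. With equal results, convenience decides, so clear for 45 minutes and embed as usual.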